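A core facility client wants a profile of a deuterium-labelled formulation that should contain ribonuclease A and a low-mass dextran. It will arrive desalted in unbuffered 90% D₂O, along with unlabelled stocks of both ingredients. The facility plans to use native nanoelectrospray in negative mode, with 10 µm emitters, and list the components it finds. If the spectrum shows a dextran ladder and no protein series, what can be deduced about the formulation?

Start with how each component produces a peak. Its height, h, is approximately its concentration, c, times an ion yield, y, divided by its isotope width, w. The protein-to-dextran height ratio is therefore

h(protein)/h(dextran) ≈ concentration ratio × yield ratio ÷ width ratio.

A vanishing height ratio implies missing protein only if the protein's yield holds up. In negative mode, from unbuffered water and wide emitters, it does not: 90% D₂O can extinguish a small basic protein's signal while dextran is largely unaffected. A ladder alone is thus compatible with plenty of protein. Because one spectrum cannot separate c from y, proceed as follows.

1. Look for the protein in positive mode, or in a portion of the submission exchanged into H₂O. This answers the client's main question.

2. Fix c by making identical mixtures from the stocks in H₂O and 90% D₂O. Spray both in negative mode with matching buffer conditions, emitters and settings.

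3. Predict the protein height from broadening alone: expected height in D₂O = height in H₂O × (width in H₂O ÷ width in D₂O).

4. Compare the observed height with that prediction. A large shortfall means that the solvent has lowered y. If a strong H₂O peak vanishes altogether, leaving no width to measure, the loss is likewise beyond broadening.

5. If the client requires negative ions from the labelled mixture, try emitters of about 1 µm and repeat the paired runs with them.

Is that sure to work? The paired runs can be relied on to expose solvent bias, and fine emitters do give resolved peaks for an isolated protein at close to 90% D₂O, with some extra adducts. Their benefit in a mixture is not established, which makes step 5 only worth a try. Report the protein's presence from step 1, and tell the client which solvent and polarity you used.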